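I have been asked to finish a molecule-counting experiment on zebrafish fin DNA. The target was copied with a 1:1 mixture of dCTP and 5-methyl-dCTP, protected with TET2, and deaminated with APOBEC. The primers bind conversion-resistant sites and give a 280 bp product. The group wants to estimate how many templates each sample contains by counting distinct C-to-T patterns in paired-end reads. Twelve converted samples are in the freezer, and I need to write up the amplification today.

I will amplify these with ordinary dNTPs, 200 µM each, and a polymerase that reads uracil. The enzyme matters because deamination has left uracils in the templates, and many proofreading polymerases stall at them.

I did consider whether the PCR needs 5-methyl-dCTP as well. That question arises with TET2/APOBEC-converted templates of around 10 kb, which can give little or no full-length product until the methylated nucleotide is included. My samples went through the same chemistry, but the product is only 280 bp. No need for the additive has been shown for short material, and the patterns I want to count are already fixed.

So I will use 0.3 µM of each primer, the enzyme's usual short extension, and a no-template control. I will take the fewest cycles that give enough product and confirm its size on a gel. Once the reads arrive, I will check that roughly 40–60% of cytosines converted, group the reads by pattern while allowing for sequencing errors, and report the number of groups per sample.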